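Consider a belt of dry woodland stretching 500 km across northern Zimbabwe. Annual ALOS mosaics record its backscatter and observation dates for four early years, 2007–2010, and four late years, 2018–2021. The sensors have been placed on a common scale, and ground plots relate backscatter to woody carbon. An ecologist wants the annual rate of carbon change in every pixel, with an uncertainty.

Each mosaic is assembled from paths imaged on different days. Write its linear power approximately as

observed(x, y) = woodland(x, y) × k(path, y),

where x is position and y is year. The factor k combines acquisition conditions with provider adjustments. Those adjustments are probably one reason why k can follow soil moisture only weakly, so moisture regression may leave it in place.

Dividing a late observation by an early one gives the true ratio multiplied by k(late)/k(early). This error is shared across a path combination, whereas clearing is patchy. Bad combinations should therefore show shifted distributions of change.

To expose them, aggregate to one hectare and compute, for all 16 pairs,

c = 100 × (late − early)/(early × years elapsed).

Comparison requires several paths and enough land to make clearing negligible, so begin with a window 240 km across track by 90 km along track. Days between acquisitions distinguish path combinations, so segment each map by that number.

Large anomalies move a segment's first or third quartile. Subtle ones move its fraction of wooded pixels (over 10 Mg C/ha) exceeding the all-pair median. Flag segments with any statistic outside the window's 10th–90th percentiles across segments and pairs. Advance by one-third of the window in each direction, masking areas from a pair when flagged more than half the time.

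A bad acquisition tends to spoil all four of its pairs, while a good one mainly loses those with bad partners. The surviving count w is thus a natural weight:

composite = Σ(w × observed)/Σw.

Apply this per period at full resolution, and to dates too. Convert to biomass, subtract and divide by the weighted interval. Model weighted standard error against backscatter at stable sites, then propagate it with calibration error.

A factor common to a whole period creates no outlier and escapes detection. Saturation around 50–75 Mg C/ha excludes dense forest. The settings come from one region, so vary them, checking that seams fade, stable sites stay flat and clearings persist.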